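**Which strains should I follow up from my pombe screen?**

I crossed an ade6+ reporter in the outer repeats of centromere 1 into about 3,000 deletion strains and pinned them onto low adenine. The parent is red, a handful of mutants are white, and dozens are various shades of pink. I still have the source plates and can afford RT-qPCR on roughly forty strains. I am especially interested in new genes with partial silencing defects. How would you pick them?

**Best answer:** Pin them again and choose by growth without adenine. Colour finds strong defects about equally well, but for partial defects, expect intermediate growers to be roughly four times richer in known silencing genes than pink colonies. Many deletions may simply alter pigmentation, although that explanation is untested.

Pin quadruplicates onto PMG lacking adenine but containing your other supplements, with wild type, clr4Δ and sir2Δ. Add a plate with adenine to reveal sick strains. Incubate at 32°C for about five days, until the mild sir2Δ control separates from wild type.

Score growth as 1 (strong), 2 (intermediate), 3 (just above wild type) or 4 (wild type). Take every 1 and 2, even if it was red, and save no places for pinks.

The evidence for this cutoff is limited, so calculate the fraction of known silencing genes in each growth and colour class. Extend the list if class 3 still contains them. Then confirm deletions by PCR and look for at least twice the wild-type level of native centromeric transcripts.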